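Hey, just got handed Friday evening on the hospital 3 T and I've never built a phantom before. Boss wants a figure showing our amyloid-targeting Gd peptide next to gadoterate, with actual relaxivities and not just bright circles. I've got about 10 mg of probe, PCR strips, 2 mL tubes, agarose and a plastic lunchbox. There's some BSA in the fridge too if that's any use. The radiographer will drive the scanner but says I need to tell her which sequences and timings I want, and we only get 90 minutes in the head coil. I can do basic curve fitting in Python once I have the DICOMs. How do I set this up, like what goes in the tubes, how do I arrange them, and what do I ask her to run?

Make matched dilution series in the 2 mL tubes and ask for inversion recovery T1 mapping. PCR strips give too few clean pixels.

- Prepare 0, 0.02, 0.05, 0.1, 0.2, 0.4 and 1 mM Gd in PBS for each agent, duplicating the blank and 0.02. That uses about 7 mg of a 2 kDa probe with one Gd. Repeat up to 0.2 mM in 4.5% BSA if material allows, which tests albumin binding, though not amyloid binding. Save stock for ICP, since peptide weight overestimates concentration.
- Set 1% agarose in the lunchbox and embed the sealed, bubble-free tubes upright as it cools, 1 cm apart. Arrange them asymmetrically and take a photo. Let the box reach scanner room temperature and record that.
- Request one coronal 5 mm slice through the liquid, with roughly 1 mm pixels.
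- For T1, run inversion recovery turbo spin echo with TR 10 s, shortest TE, turbo factor about 8, and TIs of 50, 100, 200, 400, 800, 1600, 3000 and 5000 ms. Allow 40 minutes, and have her keep gain and scaling fixed.
- Add a multi-echo spin echo for T2 (TR 5 s, 32 echoes, 20 ms spacing) and a T1-weighted picture (TR 400 ms).

Fit each tube's central mean signal to abs(A - B*exp(-TI/T1)). Some peptide probes self-associate, raising r1 with concentration, so first calculate each tube's r1 as (1/T1 - 1/T1_blank)/c, using seconds and mM. If these agree within error, report the slope of 1/T1 against concentration. If they climb for the peptide alone, plot them and quote the lowest reliable one with its concentration. Gadoterate in PBS should give about 3 to 4, which checks your whole setup.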